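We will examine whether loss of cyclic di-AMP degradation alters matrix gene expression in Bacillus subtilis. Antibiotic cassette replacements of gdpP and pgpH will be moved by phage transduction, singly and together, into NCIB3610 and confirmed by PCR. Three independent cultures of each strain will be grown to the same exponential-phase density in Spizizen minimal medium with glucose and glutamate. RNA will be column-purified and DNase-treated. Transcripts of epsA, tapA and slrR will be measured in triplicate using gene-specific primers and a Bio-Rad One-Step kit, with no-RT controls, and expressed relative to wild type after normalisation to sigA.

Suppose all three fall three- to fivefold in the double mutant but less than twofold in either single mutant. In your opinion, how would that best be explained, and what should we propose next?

If this result misled me despite clean controls, where would the fault lie? PCR confirms the deletions but cannot see suppressors, which high cyclic di-AMP can select. The most obvious suppressors would reduce its synthesis, though, tending to erase the phenotype. Cassette polarity or linked donor DNA should also affect the corresponding single mutant, so neither readily explains this pattern.

Could sigA be the problem? It would have to rise three- to fivefold relative to other transcripts, which seems unlikely in density-matched exponential cultures and would show in raw Ct values at equal RNA input.

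I therefore think GdpP and PgpH are partly redundant. Either keeps cyclic di-AMP reasonably controlled, while losing both lets it accumulate enough to lower matrix gene expression. Since SinR represses epsA, tapA and slrR, I suspect a shift in the SinI–SinR–SlrR switch, possibly indirectly through potassium homeostasis or Spo0A activity.

I'd propose measuring cyclic di-AMP and growth in all four strains, then complementing the double mutant with active or catalytically dead phosphodiesterase. Colony and pellicle assays would establish the effect on biofilms, while deleting sinR and measuring sinI expression would help locate where the signal acts.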